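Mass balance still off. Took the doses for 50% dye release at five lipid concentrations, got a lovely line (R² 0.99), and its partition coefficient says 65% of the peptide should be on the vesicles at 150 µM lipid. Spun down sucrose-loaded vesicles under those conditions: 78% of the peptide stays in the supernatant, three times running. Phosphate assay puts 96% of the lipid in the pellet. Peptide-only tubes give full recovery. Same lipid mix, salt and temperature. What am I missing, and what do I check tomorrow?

I'd trust the spin. A coefficient from leakage is only apparent and can overstate binding severalfold even with an excellent line, possibly because release also depends on insertion and defect formation. That analysis assumes that the same bound peptide per lipid always gives 50% release, and that binding has equilibrated. If the threshold drifts with lipid concentration, through kinetics or uneven mixing, you can get a straight line with the wrong slope and intercept. Your two coefficients differ about sixfold, and unpelleted lipid explains only about three percentage points.

Check the intercept first, since it represents free peptide and can be poorly defined despite that R². Refit with replicate errors as weights, then without the highest lipid point. To match the spin, it must reach 78% of the half-release dose at 150 µM. Confirm that you spun at that dose too, because the coefficient can rise or fall with peptide concentration.

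Next, the vesicles may differ. Concentrated anionic dye can bind a cationic peptide and inflate the slope, while multilamellar sucrose vesicles expose less lipid. Freeze-thaw and extrude both alike, match osmolarities, and phosphate-assay both stocks. Less likely, your supernatant assay reads high, or a minor, tightly binding species causes the leakage. HPLC of the stock and supernatant helps with both.

Tomorrow, spin at the half-release dose and measure peptide in the dissolved pellet as well as the supernatant. Also add dye vesicles to some supernatant and compare release with peptide standards made in supernatant from a lipid-only spin. If activity corresponds to 78% remaining, the line's prediction is wrong for these vesicles. If it is nearer 35%, a peptide-rich pellet implicates your supernatant assay, while a peptide-poor one suggests a minor active species.

If the spin holds, repeat the leakage series with rapid mixing and fit early and late readings separately. A shifting coefficient points to kinetics. If your peptide has a tryptophan that shifts on binding, spectra with sucrose and buffer-filled vesicles at the same concentrations give an independent check. Fit each blank-subtracted spectrum as free and bound bands, fixing the free band's position and width from a peptide-only standard. Its amplitude relative to that standard gives free peptide. Report the directly measured binding, call the leakage coefficient apparent, and keep the line for predicting doses at other lipid concentrations.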